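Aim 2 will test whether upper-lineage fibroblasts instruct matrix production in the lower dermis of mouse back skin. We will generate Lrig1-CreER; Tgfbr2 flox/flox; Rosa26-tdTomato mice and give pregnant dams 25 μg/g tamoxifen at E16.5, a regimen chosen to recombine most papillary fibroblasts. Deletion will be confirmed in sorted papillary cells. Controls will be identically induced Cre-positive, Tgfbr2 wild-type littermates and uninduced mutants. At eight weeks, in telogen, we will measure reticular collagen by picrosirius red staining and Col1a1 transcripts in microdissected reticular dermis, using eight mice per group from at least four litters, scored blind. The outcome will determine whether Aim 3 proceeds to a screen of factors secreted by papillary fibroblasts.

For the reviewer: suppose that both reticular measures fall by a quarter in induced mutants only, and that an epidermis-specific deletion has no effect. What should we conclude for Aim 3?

The proposed result would show that induced loss of Tgfbr2 lowers reticular collagen, but it would leave open which cells are responsible. The induced wild-type littermates account for tamoxifen exposure and Cre activity, and the uninduced mutants argue against leaky recombination. Lrig1 is also expressed in the epidermis, but the negative epidermal deletion makes that an unlikely source. Sampling in telogen removes hair cycle stage as an explanation.

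My concern is the tamoxifen regimen, which was chosen to recombine most papillary fibroblasts. As the dose rises, recombination in cells with high Lrig1 levels approaches its ceiling, while cells with weaker expression continue to be recruited. A dose chosen for coverage can therefore sacrifice selectivity, even if it looks modest. At E16.5 the upper and lower lineages are only just separating, and any lower-lineage precursor that recombines will pass the deletion to its descendants. Correctly targeted upper cells could also contribute some progeny to the deeper dermis over eight weeks.

This matters because TGF-beta signaling directly promotes Col1a1 expression within fibroblasts. If, for illustration, a third of reticular fibroblasts lost the receptor and each made three quarters less collagen, total output would fall by a quarter without any message from the papillary layer. Both readouts would agree, and every listed control would behave as described. Confirming deletion in sorted papillary cells cannot exclude this, since it says nothing about the cells whose collagen is being measured.

I cannot tell how much reticular recombination there will be, but I am confident that the design does not yet distinguish a direct effect from instruction between layers. The distinction is inexpensive to make. The applicants should map tdTomato through the dermis at eight weeks and quantify the deleted Tgfbr2 allele in purified reticular fibroblasts, since the reporter and the target need not recombine equally.

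Aim 3 should not proceed on the stated result alone. The screen becomes justified if reticular fibroblasts prove essentially unrecombined while their collagen production still falls.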